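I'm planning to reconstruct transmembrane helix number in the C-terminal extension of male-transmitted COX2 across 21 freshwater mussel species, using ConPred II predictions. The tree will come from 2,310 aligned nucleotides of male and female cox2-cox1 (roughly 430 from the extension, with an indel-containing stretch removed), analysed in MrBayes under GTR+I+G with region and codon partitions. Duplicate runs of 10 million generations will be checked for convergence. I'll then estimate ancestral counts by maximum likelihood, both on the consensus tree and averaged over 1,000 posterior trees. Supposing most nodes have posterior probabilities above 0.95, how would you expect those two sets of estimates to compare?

The two sets should agree closely, with the same most likely helix count at nearly all well-supported nodes and similar probabilities.

Averaging over trees changes a reconstruction to the extent that those trees differ. With most nodes above 0.95, your 1,000 samples will largely repeat the consensus branching order, with modest variation in branch lengths. Any discrepancies should cluster around the few weak nodes, especially where neighbouring lineages differ in helix number. A node whose descendants have conflicting counts may remain ambiguous under both methods.

Using the extension to help build the tree could matter if convergence in helix number pulled unrelated species together. However, it supplies only about 19% of the sites, you have removed the indel-containing stretch, and partitioning accommodates its faster rate. The tree is fitted to nucleotide substitutions, so sharing a helix count does not itself group species. Both reconstructions also draw on the same posterior, so including the extension would not drive them apart.

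You can present the consensus reconstruction and use the averaged values to show how little it depends on uncertainty in the tree.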